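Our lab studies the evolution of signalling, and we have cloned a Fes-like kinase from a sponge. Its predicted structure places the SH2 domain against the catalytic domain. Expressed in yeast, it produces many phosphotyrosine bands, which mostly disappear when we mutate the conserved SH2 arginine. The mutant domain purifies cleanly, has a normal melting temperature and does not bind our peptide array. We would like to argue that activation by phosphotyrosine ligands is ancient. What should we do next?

Your blots could reflect either ligand control or dependence on an SH2-kinase contact that the mutation happens to upset. Those are different evolutionary claims, and thermal stability cannot separate them.

Begin by modelling the sponge protein on active Fes to define the contact. Then collect ¹H-¹⁵N HSQC spectra of the native and mutated SH2 domains, leaving out ligand and keeping solution conditions and temperature identical. A new domain will need backbone assignments, so budget for ¹³C/¹⁵N material.

Plot Δδ = √[ΔδH² + (0.14 × ΔδN)²] along the sequence. Transfer to your model any missing resonances and any values some two standard deviations over the baseline of little-changed residues.

Finding them only at the binding site strengthens the ligand argument. Finding them at the contact limits you to saying that activity needs an intact pocket, apparently coupled to that surface. In that event, test whether a binding peptide stimulates the purified native kinase.

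Support for this side effect comes from a single substitution in Fes, so sponges may differ. Remember too that shifted resonances may merely register the missing charge.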